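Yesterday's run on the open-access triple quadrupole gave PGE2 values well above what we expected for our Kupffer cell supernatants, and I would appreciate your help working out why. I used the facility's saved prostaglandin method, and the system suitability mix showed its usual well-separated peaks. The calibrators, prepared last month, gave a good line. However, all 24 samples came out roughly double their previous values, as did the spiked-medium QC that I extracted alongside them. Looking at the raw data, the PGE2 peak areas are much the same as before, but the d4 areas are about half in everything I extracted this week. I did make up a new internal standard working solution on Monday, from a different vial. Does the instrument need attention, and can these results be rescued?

The new internal standard working solution is almost certainly about half as concentrated as the old one. Your calibrators contain the old solution, so halving the d4 in the extracts doubles their calculated values. With unchanged PGE2 areas and normal system suitability, the instrument doesn't need attention.

Check the new vial's concentration and Monday's dilution first, since a different stock strength or a dilution slip is likeliest. Then dilute the old and new working solutions identically and inject each in triplicate. If they match, check the spiking volume and pipette. Poor extraction would have lowered PGE2 as well.

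The results should be recoverable, because the samples and QC all received the same spike. Prepare fresh calibrators with Monday's solution, using the same amount of d4 as in the samples, and run them with the existing extracts. Its true concentration then cancels out. If the QC returns to its acceptance range, report the recalculated values.

If the extracts are gone, multiply the results by the measured new-to-old d4 response ratio, about 0.5, confirm that the QC passes, and document the correction. Failing that, re-extract retained supernatant.

Keep Monday's solution until this is settled, and in future spike calibrators and samples from the same batch.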